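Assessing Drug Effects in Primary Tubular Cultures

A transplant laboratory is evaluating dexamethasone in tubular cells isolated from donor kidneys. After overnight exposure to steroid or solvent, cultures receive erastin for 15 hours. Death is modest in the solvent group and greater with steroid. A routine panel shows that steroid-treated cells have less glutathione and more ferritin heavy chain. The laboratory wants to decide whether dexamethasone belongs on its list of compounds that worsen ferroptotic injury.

The rise in ferritin deserves attention because it opposes the fall in glutathione. Dexamethasone weakens antioxidant defense, but through its receptor it also increases iron storage. With a slow inducer such as erastin, iron restriction may eventually dominate, leaving the initially sensitized cultures with more survivors than controls. Neither an early endpoint nor a ferritin blot can establish this.

Extend sampling until the solvent group has largely died, using identical pretreatment throughout. For each donor and harvest, divide the viable fraction under steroid plus erastin by that under solvent plus erastin. Values below 1 mean sensitization, and values above 1 mean protection. Require both, with a treatment-by-time interaction, before reporting reversal. Avoid relying on area under the curve, in which opposite effects can cancel.

Repeat the panel early and late, adding steroid-only cultures and a labile iron measurement. Stain with 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately without washing. Reversal is known from just one line and may not extend to primary cultures. Iron's causal role also needs testing by ferritin knockdown.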